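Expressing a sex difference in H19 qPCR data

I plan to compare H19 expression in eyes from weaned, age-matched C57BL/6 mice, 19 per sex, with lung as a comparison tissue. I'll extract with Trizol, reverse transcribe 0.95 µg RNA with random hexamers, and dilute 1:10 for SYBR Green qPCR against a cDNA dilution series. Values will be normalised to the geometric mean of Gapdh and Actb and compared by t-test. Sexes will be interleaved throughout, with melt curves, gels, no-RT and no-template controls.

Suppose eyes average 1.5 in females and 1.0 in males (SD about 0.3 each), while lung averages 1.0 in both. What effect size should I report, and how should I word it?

Report a 1.5-fold female-to-male ratio in the eye, with a 95% confidence interval of roughly 1.3 to 1.8. You could write:

"H19 expression, normalised to Gapdh and Actb, was 50% higher in female than in male eyes (mean ± SD, 1.5 ± 0.3 versus 1.0 ± 0.3; n = 19 per sex; difference 0.5, 95% CI 0.3 to 0.7; t(36) ≈ 5.1, p < 0.001). Mean expression in lung was similar between the sexes."

The standard error of the difference is 0.3 × √(2/19), or about 0.097, which gives that interval and t value. Cohen's d is about 1.7 if you want a standardised measure, but the fold change is easier to interpret biologically. Add the lung confidence interval once you have its SDs.

Could female eye samples simply give higher readings for every transcript? A general difference in RNA yield, loading or reverse transcription would affect H19 and the reference genes together and largely cancel on normalisation. To create this result artificially, the geometric mean of two references with different functions would have to be about a third lower in females for the same RNA input, while H19 stayed unchanged. Nothing here suggests that, and age matching and interleaving address the likely sources of systematic differences between samples.

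The result supports describing H19 expression as female-biased in the eye, with no sex difference detected in lung.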